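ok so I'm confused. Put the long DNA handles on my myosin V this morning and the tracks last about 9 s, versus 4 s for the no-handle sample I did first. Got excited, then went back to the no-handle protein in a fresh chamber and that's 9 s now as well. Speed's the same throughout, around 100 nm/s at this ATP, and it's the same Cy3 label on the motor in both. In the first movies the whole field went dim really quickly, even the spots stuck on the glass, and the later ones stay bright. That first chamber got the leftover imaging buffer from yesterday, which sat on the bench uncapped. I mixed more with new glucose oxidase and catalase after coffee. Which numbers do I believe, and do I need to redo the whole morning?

Believe the 9 s values, which show no sign that the handles change anything. The 4 s was almost certainly photobleaching, since even the stuck spots faded. Left uncapped overnight, the glucose oxidase mix would have used up its glucose and acidified, leaving the Cy3 unprotected.

You only need to replace what was imaged in the old buffer. Here's what I'd do:

- Exclude those movies from durations and run lengths, and note why. Keep everything taken with the fresh mix.
- Measure the bleaching time of stuck spots in the good movies. If it's around 90 s or longer, your 9 s is within about 10%. If it's shorter, subtract the bleaching rate from the observed rate (1/9 per second) and invert to get the corrected duration, or lower the laser power.
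- If that fresh no-handle chamber is your only good control, run one more pair, with and without handles, from the same buffer to firm up the comparison.

Your 9 s at 100 nm/s is about 0.9 µm, which is perfectly reasonable for myosin V. In future, add the enzymes just before imaging, keep the tube capped on ice, seal the chamber, and remix every hour or so. A glance at the stuck spots in the first movie will catch this early.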